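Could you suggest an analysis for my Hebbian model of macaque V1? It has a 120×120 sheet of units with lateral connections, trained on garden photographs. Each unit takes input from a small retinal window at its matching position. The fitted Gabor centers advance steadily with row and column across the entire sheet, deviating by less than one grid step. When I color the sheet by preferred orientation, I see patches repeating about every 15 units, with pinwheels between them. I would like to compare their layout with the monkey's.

You can measure this directly on the sheet. A grid map misleads when a model lacks smooth global retinotopy, as topographic ICA does. Distant clusters can then view the same image location with different orientations, so clustering has to be tested at the receptive-field centers. Your centers follow row and column throughout, with scatter far smaller than a domain, so replotting them would give essentially the same picture.

1. Exclude poor Gabor fits, for instance those with a mean absolute error above 12.5% of the filter's range.
2. Express each orientation θ as z = exp(2iθ), so that 0° and 180° coincide.
3. Subtract the mean of z and compute its radially averaged power spectrum. The domain spacing Λ is the reciprocal of the peak frequency, in cycles per grid step.
4. Count as pinwheels the points around which orientation turns through ±180°.
5. Calculate pinwheel density as the count times Λ², divided by the area analyzed.

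That density is dimensionless, so you can compare it with macaque maps processed the same way.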